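You might think that no new histones, the proteins that package DNA, had reached a repaired break in yeast, since the chemical label that they carry shows no increase. Yet they do arrive. Enzymes probably strip the label before it can accumulate.

You might also think that macrophages migrate normally because an inflamed mouse abdomen contains the expected number. Their movement can still be defective, with reduced entry possibly balancing reduced exit. Both readings mistake how much is there for how much comes and goes.

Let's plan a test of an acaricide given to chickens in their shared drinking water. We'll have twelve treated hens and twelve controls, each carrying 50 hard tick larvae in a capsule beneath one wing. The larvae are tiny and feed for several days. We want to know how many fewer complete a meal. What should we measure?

We need a count of events, and the population on the skin may conceal them through turnover. Larvae settling late or swelling into sight resemble the arriving histones and macrophages. Fed larvae disappear, like erased labels or emigrating cells, while killed ones may hang on. On mice, subtracting attachment counts credits the drug with too much protection, and microscopy overlooks many feeders. For hens, that is a suspicion to test.

Unlike an erased label, a departed tick can be picked up. So give each hen her own cage and water tray, and collect replete larvae twice daily until feeding finishes. If collections exceed the decline on the skin, subtraction is missing meals. Express efficacy as the percentage reduction in replete larvae per hen, then follow them through molting and calculate it again. Never pool the trays, because one hen that drank little could be the source of all your survivors.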